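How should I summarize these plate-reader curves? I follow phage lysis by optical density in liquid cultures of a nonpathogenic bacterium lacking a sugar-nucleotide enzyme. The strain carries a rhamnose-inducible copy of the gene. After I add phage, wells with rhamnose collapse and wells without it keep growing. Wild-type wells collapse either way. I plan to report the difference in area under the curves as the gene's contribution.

**Best answer:** That difference includes anything rhamnose does by itself, and a sugar can reverse a metabolic mutant's resistance. Run the empty-vector mutant alongside your other strains, with and without rhamnose, each with a phage-free partner well. Calculate lysis as 1 − (area with phage ÷ area without phage), after blank subtraction. Credit the gene only with lysis beyond the induced empty-vector control. If they match, switch to a non-sugar inducer. Rhamnose may prove harmless here, but neither pathway maps nor unchanged bulk polysaccharide can establish that.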